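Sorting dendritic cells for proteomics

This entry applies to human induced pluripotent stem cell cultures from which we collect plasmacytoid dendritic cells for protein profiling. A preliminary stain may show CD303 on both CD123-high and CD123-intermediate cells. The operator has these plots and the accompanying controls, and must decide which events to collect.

The usual instinct is to Fc-block and collect everything above the fluorescence-minus-one boundary. However, nonspecific binding, probably to CD64, can withstand that block, and a control lacking the antibody cannot show it.

1. Give one aliquot human IgG plus TruStain FcX, initially 2.5 µL each in 50 µL total, because together they can nearly abolish this binding.
2. After 15 minutes at room temperature, stain unwashed to keep receptors occupied.
3. Compare both populations with routinely blocked cells, since evidence from cord blood may not transfer.
4. Collect CD123-high cells retaining CD303, because specific staining survives.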